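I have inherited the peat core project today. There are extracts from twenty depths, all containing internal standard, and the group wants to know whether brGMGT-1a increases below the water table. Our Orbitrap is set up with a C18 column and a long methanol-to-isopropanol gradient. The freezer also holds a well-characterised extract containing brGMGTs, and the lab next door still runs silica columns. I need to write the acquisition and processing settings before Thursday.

My biggest decision is where to look. I am tempted to look early, since a bridge should make the molecule more compact, and isoprenoid GMGTs do run ahead of their unbridged partners on C18. That analogy is unsafe for branched lipids, though. The best expectation for brGMGT-1a is a double peak roughly 0.4 and 0.7 minutes after brGDGT-1a. With an early window, I could call it absent throughout the core.

I will therefore find brGDGT-1a at m/z 1022.010 first. Then I will plot 1019.994 and examine the following minute, including the tail of brGDGT-1a, before going through the remaining trace.

Since the two may overlap, I need mass windows of about 3 ppm. The second carbon-13 isotope peak of the bridged lipid sits only about 9 ppm below brGDGT-1a, and a loose window would merge them.

Could a peak have the right mass and position and still be wrong? Yes, because brGDGT-1b has one ring and the same formula. I need MS/MS on every candidate. Ready loss of a whole alkyl chain points to an unbridged lipid, while a bridge suppresses that loss.

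I should not trust the exact spacing either. It comes from marine particles on a single method, and peat may contain different isomers. I will run the freezer extract here and in normal phase next door, compare the distributions to check my assignments, and record my own offsets. Any more highly methylated brGMGTs will need their own checks.

If both peaks pass, I will integrate both without matching them to particular normal-phase isomers. I will add the protonated, ammonium and sodium signals wherever present and divide by the internal standard area. That lets me compare depths, although a true ratio of bridged to unbridged lipid would require response factors.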